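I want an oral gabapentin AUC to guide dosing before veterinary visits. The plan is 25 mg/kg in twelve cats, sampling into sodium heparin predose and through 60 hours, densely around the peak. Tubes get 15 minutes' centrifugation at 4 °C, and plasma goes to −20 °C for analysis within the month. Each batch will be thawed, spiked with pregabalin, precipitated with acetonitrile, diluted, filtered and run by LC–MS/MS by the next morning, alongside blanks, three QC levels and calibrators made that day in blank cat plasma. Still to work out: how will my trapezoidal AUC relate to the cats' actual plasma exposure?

Your AUC can only be as good as the concentrations and the curve drawn through them, so I would first consider loss between the cat and the instrument. Gabapentin can cyclise to its lactam, and fresh calibrators would not reveal loss from stored samples. However, that reaction is slow without heat or harsh pH. Losing the 10–15% that would begin to matter is unlikely during cold centrifugation, a month at −20 °C and an overnight wait as an extract. The drug is also very water-soluble and barely protein-bound, so little should be lost to the pellet or filter, and calibrators processed alongside share that loss.

Pregabalin may not elute exactly with gabapentin, so it could correct imperfectly for ion suppression that differs between cats. But it is a close chemical analogue, your calibrators are in cat plasma, and this dose should give peaks of roughly 10–30 µg/mL, allowing generous dilution. Any remaining bias should be small beside the real differences between animals.

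The trapezoids themselves could miss the peak or truncate the tail. Your dense early sampling covers the peak, and with a feline half-life of roughly 3–4 hours, 60 hours leaves essentially no area uncollected. Even a doubled half-life would leave only around 1%. Straight lines across widely spaced falling concentrations do overestimate area somewhat, which the linear-up/log-down method largely removes.

Your trapezoidal AUC should therefore closely match each cat's actual plasma exposure, within ordinary assay and sampling error of roughly 10–15%, with no important bias in either direction. Expect the latest samples to fall below the quantification limit, integrate to the last quantifiable point, and add that concentration divided by the terminal rate constant for the total. The result already reflects oral absorption, so it needs no bioavailability correction. For timing a dose before a visit, report peak concentration and time to peak alongside it.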